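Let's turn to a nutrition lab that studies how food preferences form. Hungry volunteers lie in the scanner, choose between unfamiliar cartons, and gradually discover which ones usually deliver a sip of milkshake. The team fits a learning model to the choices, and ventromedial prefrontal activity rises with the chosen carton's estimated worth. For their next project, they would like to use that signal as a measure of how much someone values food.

Think about what else changes as you learn. You expect more milkshake, and you also become surer that you picked correctly. This region's activity correlates with that sureness, so the supposed appetite measure could partly be a confidence measure. The team never asked, so they cannot tell.

They should ask on every trial, before the sip: what is the chance, between 50% and 100%, that you took the better carton? Then they should make the explanations compete in a single general linear model:

Cue response = b0 + b1 × z(chosen value) + b2 × z(confidence).

The z-scores, computed within each person and run, put both slopes on one scale. Switch off serial orthogonalisation, or whichever predictor comes first receives all the shared variance. Using an independently chosen region, test each slope against zero and compare them with a paired t-test. The signal carries evidence of value beyond confidence only if b1 holds up.

Look at the predictors' correlation too, because strong overlap makes both slopes uncertain. Whether this region carries both signals remains unsettled.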